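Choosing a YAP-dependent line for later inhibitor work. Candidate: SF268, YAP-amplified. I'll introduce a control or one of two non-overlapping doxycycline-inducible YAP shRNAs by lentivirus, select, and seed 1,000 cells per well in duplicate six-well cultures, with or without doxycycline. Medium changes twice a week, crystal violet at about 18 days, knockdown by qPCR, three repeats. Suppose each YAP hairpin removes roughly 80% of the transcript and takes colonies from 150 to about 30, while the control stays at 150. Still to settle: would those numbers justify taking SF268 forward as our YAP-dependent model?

Let's put the numbers on the board. Each hairpin removes about 80% of YAP transcript and takes us from 150 colonies to 30, an 80% loss. Each line is compared with its own uninduced culture, so differences arising from infection and selection largely cancel.

Could the hairpins be silencing something else? Any one shRNA can, particularly through its seed sequence. But ours don't overlap, so with different seeds we would need two independent off-target effects, each causing about the same fivefold loss, in a line whose amplification already points to YAP. That is possible, but much less likely than their shared target being responsible. Rescue with hairpin-resistant YAP would strengthen a mechanistic claim, though we don't need it to choose a line.

What about doxycycline itself, or the burden of expressing a hairpin for 18 days? Either would have to remove most colonies to explain our result. The induced control stays at 150, so neither is making an appreciable contribution.

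We might also wonder whether doxycycline fades between twice-weekly feeds, letting YAP recover. That would weaken the effect, so it couldn't create a false dependence. The remaining 30 colonies could reflect incomplete knockdown or poorly induced cells, and they needn't represent a YAP-independent population.

So yes, those numbers would justify taking SF268 forward as our YAP-dependent model. They show that its clonogenic growth depends strongly on YAP, without distinguishing death from arrest. As we start the inhibitor work, we can confirm loss of YAP protein and targets such as CTGF and CYR61, then use the two hairpins as the benchmark for on-target activity, initially in this same colony format.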